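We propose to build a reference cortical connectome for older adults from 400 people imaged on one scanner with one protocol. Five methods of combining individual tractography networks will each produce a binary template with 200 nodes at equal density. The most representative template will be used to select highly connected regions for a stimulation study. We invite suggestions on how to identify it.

Reviewers often raise site effects, which your single scanner rules out. My concern is the word "representative", because a template can be typical in its broad properties and still be wrong in the few details that will be used. Selecting on broad properties favours whichever details those properties happen to register most strongly.

You will likely be advised to minimise max(KS), the greatest difference across the distributions of degree, clustering, betweenness and edge length. A method that preserves local connections but keeps the wrong long tracts could win on that measure, and you would then stimulate regions that aren't your participants' hubs.

In human connectomes, max(KS) registers length-matched rewiring of short edges more strongly than rewiring of long edges, probably because short edges close many triangles, but it is long-edge rewiring that displaces hubs more. A good score is mainly a statement about short-range structure. Please commit to measuring long-range accuracy in its own right. Compare each template with held-out individuals at matched density, reporting degree rank correlation and the recovered and false edge fractions under 30 mm, between 30 and 90 mm, and over 90 mm. Choose chiefly on degree correlation and long-edge recovery, using agreement between real individuals as the benchmark.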